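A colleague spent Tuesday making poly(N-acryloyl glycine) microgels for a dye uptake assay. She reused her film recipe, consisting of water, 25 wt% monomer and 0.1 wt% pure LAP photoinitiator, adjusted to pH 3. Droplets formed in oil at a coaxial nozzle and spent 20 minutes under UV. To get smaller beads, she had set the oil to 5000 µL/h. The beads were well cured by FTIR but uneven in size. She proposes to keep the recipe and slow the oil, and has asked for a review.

The initiator here is pure LAP, a water-soluble salt that comes with no surfactant carrier. Carrying a film loading over to droplets causes trouble when the initiator is a formulated powder, such as 5% TPO in Brij 58. There, as little as 0.1 wt% can lower interfacial tension enough to provoke jetting, and the remedy is to drop toward 0.001 wt% while relying on concentrated monomer and long exposure. Her solution contains no such carrier. Cutting the LAP a hundredfold would remove no surfactant and could spoil a cure that already works.

Her proposal is therefore the right one. Fast oil raises the capillary number, which is oil viscosity times velocity divided by interfacial tension, and can pull the aqueous stream into a jet by itself. She should step the oil down, trying about 3600 and then 3000 µL/h, until drops detach regularly near the tip. The beads will probably be larger, and their time in the same coil will increase. She can then size about 100 in oil and accept the batch if the coefficient of variation is below 10% and FTIR still shows good conversion.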